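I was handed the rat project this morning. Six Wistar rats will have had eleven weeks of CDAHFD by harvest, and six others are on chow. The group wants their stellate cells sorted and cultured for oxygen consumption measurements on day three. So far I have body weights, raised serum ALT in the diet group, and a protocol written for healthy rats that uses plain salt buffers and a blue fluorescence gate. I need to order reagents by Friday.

My main worry is what comes in with the liver. In mice, this diet can give contaminated preparations even when chow ones stay clean, probably through bacteria escaping the gut. No filter would help with that, and bacteria would consume oxygen in my assay. I cannot assume rats behave alike, so they need their own check.

1. I will order enough antibiotics for every solution after EGTA, from digestion through washing, gradient, staining and sorting. The working doses are penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. My medium will contain antibiotics to hold back survivors.
2. I will start with one rat per diet and a cell-free buffer well, examine them daily, and freeze liver for 16S qPCR. Bacteria limited to the CDAHFD culture would point toward the organ. Both rats' cells get identical doses, since I do not know how these affect respiration.
3. I will try collagenase I at 375 U/mL and dispase at 2 U/mL. The mouse perfusion is 50 mL at 6 mL/min, which I must scale up in the pilot. Then I will mince, incubate at 37°C for 25 minutes, spin at 600 g for 15 minutes, skim the fat and wash with PBS ahead of Nycodenz.
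4. I will record green emission off the 488 nm laser alongside blue off the 405 nm laser, with chow defining the background. Fibrotic mouse livers on this diet yield fragile, green, droplet-packed cells that seem to be stellate. If rats have them, our blue gate could blend two populations.
5. I will sort at 25 psi with a 100 µm nozzle, trying medium side scatter on a linear 561 nm display first. Under the microscope I want separate droplets, since an opaque glow suggests damage.
6. I will hand-count and plate that day, saving cells for desmin, CD45 and a rat macrophage marker in non-green channels before I claim purity.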